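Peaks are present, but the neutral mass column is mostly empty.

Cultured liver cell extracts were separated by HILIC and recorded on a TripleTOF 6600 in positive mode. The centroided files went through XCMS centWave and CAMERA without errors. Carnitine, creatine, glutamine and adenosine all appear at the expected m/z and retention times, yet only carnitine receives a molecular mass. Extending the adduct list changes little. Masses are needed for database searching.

The likely cause is centWave's `prefilter = c(3, 100)`, which rejects traces unless three scans reach an intensity of 100. Centroided TripleTOF values can be so small that protonated ions pass while most of their adducts and fragments do not. CAMERA requires two related ions in one group. Extra rules cannot match ions that are absent, and a lower `snthresh` comes too late to save them.

To confirm the cause, open the raw spectra of known metabolites, both faint and abundant, from the start of the run to the end. Note their co-eluting companions and look for these in the peak table. Missing ions that stay below 100 point to the prefilter.

To correct it, work in this order.

1. Repeat detection with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`. Widen the range for broad HILIC peaks. Longer runs and many additional features are normal.
2. Increase the prefilter and `snthresh` only as far as your noted companions allow.
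3. Annotate after `groupFWHM` alone, then after adding `groupCorr`. Lower the correlation threshold if it breaks up real pairs, whose shapes can differ.
4. Count how many known masses are now right. For the rest, look for the companion in the table, then in the same group, then in the rules.
5. Keep anything still unlabeled as a provisional [M+H]+, or submit it to findMAIN or mzAdan and verify their longer candidate lists.
6. Compare chromatogram overlays, because an apparent water loss from creatine may be creatinine. If a [M+K]+ assignment reads about 9 mDa low, consider [M+Ca-H]+.

Experience with this fix is limited and concerns recovery of known compounds, leaving false assignments and precision untested. Keep the original output so that you can check the improvement yourself.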